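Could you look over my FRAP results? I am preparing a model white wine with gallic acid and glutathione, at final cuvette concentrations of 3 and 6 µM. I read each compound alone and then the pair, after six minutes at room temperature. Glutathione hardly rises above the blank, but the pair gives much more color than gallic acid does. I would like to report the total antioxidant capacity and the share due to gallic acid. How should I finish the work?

Treat the extra color as assay bias. In FRAP, a nearly silent thiol at twofold molar excess can roughly double gallic acid's signal, and some other pairs approach fivefold. Subtracting glutathione's own reading removes almost none of this, and allowing one or two recycled electrons per thiol tends to remove too little.

For the gallic acid share, add 2.5 moles of mercury(II) acetate per mole of glutathione before the FRAP reagent. Less than one equivalent masks incompletely, and more than 2.5 clouds the solution. Confirm that the blank is unchanged and that the masked pair matches gallic acid alone within about 10%. Mercury is highly toxic, so collect everything as hazardous waste.

For the total, use CUPRAC, which should be additive within about 5%. Combine 2 mL of diluted sample with 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate. Read at 450 nm after 30 minutes.

These expectations rest on a few pure compounds, so compare mixed and summed readings at several ratios in your wine base.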